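Whatever stays constant across repeats contributes nothing to their scatter, however strongly it affects the answer. Rabbits immunized together may give a consistent estimate of antibody potency against a parasite, while a later group given the same vaccine gives a different one. The cause is unknown, and the first group's error bars cannot anticipate it.

Computer simulations of a ring-shaped peptide can also agree misleadingly. Every run meets the same barrier to rearranging the backbone, and so returns the same incorrect shape. Hotter runs or a different protocol can reveal what further identical runs would miss.

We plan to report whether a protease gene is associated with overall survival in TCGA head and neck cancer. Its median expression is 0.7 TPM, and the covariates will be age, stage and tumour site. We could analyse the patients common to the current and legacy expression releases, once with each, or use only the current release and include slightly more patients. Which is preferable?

The second design gains precision while leaving one methodological choice untested, and its interval will omit whatever that choice contributes. The pipeline stands where the rabbit cohort or simulation protocol stood. For weak genes, STAR and RSEM values can correlate at only about 0.4, probably through differences in annotation and read allocation. A lone hazard ratio could make either an association or its absence look secure.

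Choose the first design. Unlike the vaccine problem, this requires holding the subjects constant, so that differences in membership cannot explain a discrepancy. Designate the primary source before examining outcomes, and match tumours by patient and, where possible, aliquot. Measure correlations and agreement about the median. Standardize each source as z = (x − mean)/SD, fit identical Cox models, and report both hazard ratios with their intervals, agreement statistics and pipeline releases.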